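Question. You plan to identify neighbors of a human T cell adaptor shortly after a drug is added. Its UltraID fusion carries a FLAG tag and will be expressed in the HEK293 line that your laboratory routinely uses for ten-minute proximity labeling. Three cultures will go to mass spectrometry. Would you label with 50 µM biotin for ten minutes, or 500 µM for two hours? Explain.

Model answer. One customary dose can mislead when it is transferred to cells with a higher response threshold. For example, stripes of a guidance protein can repel one neuron population while another seems indifferent until given about five times more. Similarly, UltraID's short pulse can leave expanded primary T cells apparently unlabeled, and those cells call for 500 µM biotin and hours of incubation.

Here, however, only the bait comes from T cells. Labeling takes place in a cell line where the short pulse works, and two hours would blur the early drug response. I would use 50 µM for ten minutes, then wash and lyse as usual.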